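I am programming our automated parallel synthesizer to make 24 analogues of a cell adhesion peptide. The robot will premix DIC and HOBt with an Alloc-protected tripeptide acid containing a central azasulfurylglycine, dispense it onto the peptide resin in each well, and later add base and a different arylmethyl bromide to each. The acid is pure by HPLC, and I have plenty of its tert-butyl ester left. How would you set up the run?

First put Fmoc on the ester's sulfonyl-bound hydrazide nitrogen, using Fmoc-OSu and sodium carbonate, then release the acid with TFA. Load that material into the robot. Your present acid can fragment when activated, even without base, leaving most chains with only its N-terminal residue.

Program an 18-hour DIC/HOBt coupling, acetic anhydride capping, two 30-minute treatments with 20% piperidine, and finally alkylation. Alloc survives all four operations.

Experience is limited to one peptide family, so run one well first and confirm the full mass by LC-MS. Amine tests cannot reveal the missing residues.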